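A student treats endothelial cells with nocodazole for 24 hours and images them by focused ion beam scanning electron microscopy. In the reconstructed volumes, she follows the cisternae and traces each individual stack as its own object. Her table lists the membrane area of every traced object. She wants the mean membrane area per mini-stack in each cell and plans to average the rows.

**1. When does a per-object average overstate the amount per mini-stack?**

It does so when an object can contain two stacks, as in ordinary fluorescence images after nocodazole. If about half the objects are unresolved pairs, the average is about 1.5 times too high. One then estimates stack numbers from length, at roughly 0.6 μm each, and divides by their total. How common pairs are is unsettled across labs and should be checked in each preparation.

**2. Can that happen in this table?**

No. She resolved the cisternae and traced every stack individually. Two stacks lying together already occupy two rows, and she can see any such pairing directly in her volumes.

**3. What should she calculate?**

She should take the ordinary mean as planned, dividing each cell's summed membrane area by its number of traced stacks. The row count is also her stack count. Dividing again by 1.5 would make a correct answer too small, and assigning counts by length could mistake one large stack for two.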